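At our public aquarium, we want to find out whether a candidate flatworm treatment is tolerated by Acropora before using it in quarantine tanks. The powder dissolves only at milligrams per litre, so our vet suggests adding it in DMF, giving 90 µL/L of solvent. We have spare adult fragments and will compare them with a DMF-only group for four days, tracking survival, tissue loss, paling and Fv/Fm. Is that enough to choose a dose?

What stands out is that your only reference corals also receive DMF, and nobody is watching their polyps. In the related Montipora digitata, four days at less than the standard 100 µL/L can cause ejection of mesenterial filaments, the threads used in digestion. The signs you track can fail to respond at roughly fifteen times that dose, so stressed controls could seem healthy.

Add a plain seawater group and try preparing the medicine without solvent. Mix excess powder with seawater in glass, stirring at tank temperature for at least 48 h. After it has settled for an hour or longer, pipette the clear middle 80% and make dilutions from that saturated stock. Replace solutions after two days and have fresh and spent water analysed. An unstable drug may require flow-through dosing.

The DMF evidence covers just one Montipora clone, and Acropora may differ. If you keep the solvent, aim for about 6 µL/L or less throughout the dosed groups, and examine both controls under a stereomicroscope for filament ejection and deep retraction. If DMF increases either, lower it and regard your tolerance estimate as possibly confounded.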